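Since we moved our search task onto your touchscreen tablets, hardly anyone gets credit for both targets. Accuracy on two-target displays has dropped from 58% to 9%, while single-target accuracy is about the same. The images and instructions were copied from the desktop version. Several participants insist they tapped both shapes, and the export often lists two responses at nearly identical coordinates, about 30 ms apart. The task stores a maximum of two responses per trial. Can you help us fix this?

Almost certainly, one tap is being recorded twice, filling both response slots before the second shape is tapped. Tablets often send a touch event followed by an emulated mouse event, and 30 ms is too fast for a deliberate second tap.

Use a single pointerdown listener and remove the separate touch, mouse and click handlers. As a backstop, ignore taps within about 200 ms and a fingertip's width of the previous one. Log every tap, but count only distinct items toward the limit. Then try twenty two-target trials on a tablet, checking that each tap gives one response.

The affected two-target trials will need rerunning unless a raw event log exists, because the real second taps were never stored.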